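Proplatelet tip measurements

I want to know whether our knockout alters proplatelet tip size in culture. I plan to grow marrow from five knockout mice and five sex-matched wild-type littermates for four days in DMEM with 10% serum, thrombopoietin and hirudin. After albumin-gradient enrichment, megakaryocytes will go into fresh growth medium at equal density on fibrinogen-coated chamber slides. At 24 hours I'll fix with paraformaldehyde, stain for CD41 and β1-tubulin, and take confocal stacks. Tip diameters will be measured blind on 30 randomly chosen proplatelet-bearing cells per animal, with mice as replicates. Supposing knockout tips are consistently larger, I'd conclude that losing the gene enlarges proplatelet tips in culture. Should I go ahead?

Could knockout tips look larger without really being larger? My first thought is the albumin gradient, which enriches by sedimentation and so favors large megakaryocytes. If the knockout changes cell size or maturation, the same gradient could recover somewhat different populations. However, the enrichment is coarse, and measurement is restricted in both groups to cells mature enough to make proplatelets. Nothing stated suggests that it would exclude an important proplatelet-forming population in just one genotype.

Timing is related. A knockout that develops slowly might have thicker, less resolved tips at 24 hours, and altered adhesion to fibrinogen might also change their shape. Those would be explanations for an enlargement under these culture conditions, though, and the proposed conclusion names no mechanism. It also makes no claim about circulating platelets.

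I also wonder about the measurement itself. If the knockout changes β1-tubulin abundance or coiling, that stain alone could give a misleading boundary, but CD41 provides a separate membrane outline. Tips are roughly two to four micrometers across, comfortably above confocal lateral resolution, and stacks help distinguish true ends from swellings along a shaft. Paraformaldehyde can alter dimensions slightly, but I see no particular reason for it to create a consistent genotype difference.

Finally, the cultures could differ in crowding or accumulated secreted factors. Replating at equal density in fresh medium limits both, while hirudin guards against residual thrombin activity. Sex-matched littermates limit background differences. Five mice per group could miss a subtle effect, but that would not undermine a clear increase across animals.

I would go ahead as planned. None of these risks looks strong enough to justify a change, and if tips are consistently larger across the knockout mice, I would be reasonably confident that losing the gene enlarges proplatelet tips in this culture system.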